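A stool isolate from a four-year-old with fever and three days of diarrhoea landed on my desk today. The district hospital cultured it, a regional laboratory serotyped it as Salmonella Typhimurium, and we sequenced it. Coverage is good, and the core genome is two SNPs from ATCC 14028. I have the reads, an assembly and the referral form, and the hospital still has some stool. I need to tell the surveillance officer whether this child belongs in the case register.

That is a common control strain, so I am tempted to call this contamination. But its descendants also turn up in patients, livestock, produce and rivers. Stocks commonly differ from each other by a few SNPs, and field isolates can match them exactly. Two SNPs tells me the lineage and leaves the origin open.

First, I will write down three possibilities: contamination or a mix-up, an infection acquired from a laboratory, and an infection from food, animals or the environment.

Second, I will ask the hospital, the regional laboratory and our own staff which controls they actually use and when they handled them. Manual work on 14028 alongside this specimen would make contamination more plausible. If nobody holds it, contamination is unlikely.

Third, I will compare the whole assembly with the reference and its cluster, after removing contaminating DNA and sequencing controls. An engineered transposon or marker would indicate laboratory origin. A newly gained natural plasmid or prophage would favour time outside. Most likely I will find neither, which settles nothing.

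Fourth, I will review the sources, dates and places of the neighbouring genomes and confirm the important ones with their submitters. Recovery by independent laboratories that do not use the strain would support real circulation.

Fifth, the parents need to be asked about meals and animals, and whether anyone at home works in a laboratory, attends practical classes or transports biological waste. Finding no laboratory link would not imply contamination.

Sixth, I will request a fresh stool for independent testing, with reculture of the stored one as second best. Resequencing our isolate would simply reproduce any earlier contamination.

Today I will tell the officer that this lineage occurs in both laboratory stocks and real infections, and that the source is unresolved. The child stays registered provisionally unless independent evidence indicates contamination, and I will link no other case on similarity alone.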